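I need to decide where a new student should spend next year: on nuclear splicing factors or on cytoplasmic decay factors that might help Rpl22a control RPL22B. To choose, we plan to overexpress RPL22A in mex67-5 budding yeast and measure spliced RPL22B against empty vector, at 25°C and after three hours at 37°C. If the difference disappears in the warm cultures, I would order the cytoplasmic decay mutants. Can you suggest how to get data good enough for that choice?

Each spliced band reflects what the cell has made minus what it has destroyed, and an export block changes that balance by itself. In mex67-5 at 37°C, spliced RPL22B is depleted even without extra Rpl22a, partly through the nuclear nuclease Rrp6. The difference between your cultures could therefore vanish with the regulator still working, sending your student to the wrong compartment.

Other labs' results are mixed, so start by blotting your empty-vector strain before and after the shift, with SCR1 for normalisation. Stay with that strain if a severalfold reduction would be measurable. If the band is close to undetectable, move to mex67-5 rrp6Δ, in which repression becomes visible again. Include both single mutants, and verify that deleting RRP6 strengthens the signal and that RPL22A, your known repressor, weakens it. If either check fails, try less time at 37°C or a different assay before ordering anything.

I would also drop the fixed three-hour harvest. That much heat sharply lowers spliced RPL22B in rrp6Δ alone. Nobody has established the ideal time, so survey the control at 15, 30, 60 and 120 minutes. Take a point with ample spliced RNA, late enough for most earlier cytoplasmic message to have gone. Estimate the fraction left as 2^(−t/h), from the time t and the half-life h.

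Record unspliced and spliced amounts independently, since warming moves their ratio and the deletion moves it further. Express repression as 1 − S(RPL22A)/S(empty vector), where each S is a normalised spliced amount from the same genotype, temperature and harvest. Put that beside the pre-shift figure, and verify nuclear retention by in situ hybridisation, in the double mutant if you use it.

If repression persists on retained RNA, start the student on nuclear factors. If it disappears in your RRP6 strain despite retention and a plentiful control signal, the cytoplasmic mutants are a reasonable next purchase.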